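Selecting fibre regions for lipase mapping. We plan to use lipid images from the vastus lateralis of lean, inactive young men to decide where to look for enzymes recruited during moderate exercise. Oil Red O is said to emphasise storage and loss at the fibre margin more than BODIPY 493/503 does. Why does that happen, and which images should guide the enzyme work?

1. Treat the cause as open. Oil Red O is less specific for triglyceride, so membrane lipids may boost the margin. Its background, thresholding or washing may obscure or remove droplets, or BODIPY may overcount. Noise could also leave central loss short of significance.
2. Map lipid with promptly imaged BODIPY sections, because it detects more droplets and measures content more repeatably whatever the explanation.
3. Select enzyme regions from that map. Never drop the centre on Oil Red O evidence alone, since BODIPY can show depletion there too.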